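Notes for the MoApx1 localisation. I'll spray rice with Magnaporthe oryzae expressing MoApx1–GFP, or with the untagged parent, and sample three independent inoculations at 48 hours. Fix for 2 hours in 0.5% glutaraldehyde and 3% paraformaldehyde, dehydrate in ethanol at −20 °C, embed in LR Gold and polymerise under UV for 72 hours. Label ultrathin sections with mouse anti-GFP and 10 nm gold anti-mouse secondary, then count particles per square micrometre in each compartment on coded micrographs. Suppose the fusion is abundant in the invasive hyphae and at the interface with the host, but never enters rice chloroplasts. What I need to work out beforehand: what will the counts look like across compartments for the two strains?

With the MoApx1–GFP strain, gold density should be high over the invasive hyphae and the host interface, and low over rice chloroplasts. With the untagged parent, it should be low in every compartment. Chloroplast counts should be about the same for the two strains, with a few scattered particles in each.

The pattern follows from where the epitope is. Low glutaraldehyde, cold dehydration and acrylic embedding generally preserve enough GFP for an abundant fusion to label well. The antibodies and gold place each particle within roughly 20–30 nm of its target, whereas chloroplasts are micrometres across, so interface labelling will not spread into their interiors.

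Antibody or gold might stick to fixed chloroplasts, but could that make the fusion appear to be there? It would have to stick more in leaves infected with the tagged strain. The parent-infected leaves have the same chloroplasts, stage of infection, fixation and reagents, so any stickiness should raise both counts alike. Coding the micrographs prevents selective counting, and three inoculations show how much the background varies.

For each compartment, compare particles per square micrometre between strains, using the inoculation as the replicate. Expect a clear excess for the tagged strain in hyphae and at the interface, and a difference near zero in chloroplasts.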